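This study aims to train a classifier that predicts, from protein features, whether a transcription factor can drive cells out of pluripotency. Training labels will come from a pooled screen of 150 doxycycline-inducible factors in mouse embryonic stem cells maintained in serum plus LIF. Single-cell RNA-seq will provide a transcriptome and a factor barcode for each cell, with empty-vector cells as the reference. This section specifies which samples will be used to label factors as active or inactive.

Derive the training labels from a harvest about 24 hours after induction. Potent factors have already changed expression by then. Their cells subsequently divide less and die more, so even a day 3 sample could mislabel them as inactive for lack of cells, and the classifier would learn that error. A 72-hour harvest may add slower factors but will never overturn an early positive. Factors with too few cells will remain unlabeled. Because evidence for this timing is limited, we will first follow markers, counts, and death for a few known factors.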